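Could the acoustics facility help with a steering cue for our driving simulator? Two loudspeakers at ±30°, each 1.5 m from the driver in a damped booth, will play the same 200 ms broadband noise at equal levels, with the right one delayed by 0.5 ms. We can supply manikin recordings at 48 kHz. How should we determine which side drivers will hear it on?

Each ear will receive a waveform overlapped by its own repeat. Such interference creates cues that change from band to band and from instant to instant, so a striking value in one band, or a neutral average, may say little about the overall impression.

Your layout gives interaural time differences (ITDs) of roughly ±0.25 ms, and the left-ear recording will probably show a dip around 500–750 Hz. Reading direction from that dip would make this a "steer right" cue, although drivers may well hear it on the left.

Over headphones, the lag wins when level differences agree across frequency, which happens when delay equals ITD. By 0.5 ms they alternate, and the lead wins despite that dip. The overlap also favors the lead even though its long-term phase is neutral, plausibly because hearing emphasizes ITDs while envelopes rise. Loudspeakers add head shadow and head movement, so treat "left" as provisional.

Send about 100 noise tokens, and we'll first inspect level differences across the entire spectrum. We'll then apply gammatone filters from 0.2 to 1.5 kHz and build histograms of momentary ITD, weighted toward rising envelopes in both ears. Alternating levels and a leftward shift would support the prediction. To settle it, collect left–right judgments from the driver's seat, with each loudspeaker leading in turn and over the head positions you expect.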